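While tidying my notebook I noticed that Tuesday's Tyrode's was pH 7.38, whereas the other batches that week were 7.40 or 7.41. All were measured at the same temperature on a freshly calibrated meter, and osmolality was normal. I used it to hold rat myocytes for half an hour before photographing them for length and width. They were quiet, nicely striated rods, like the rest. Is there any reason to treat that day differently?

No, treat Tuesday like the other days. A difference of 0.02 to 0.03 pH units is about the everyday reproducibility of a bench meter, and 7.38 is comfortably physiological. Half an hour at that pH shouldn't measurably change myocyte length or width.

Leave the reading in your notebook as measured and include those cells with the rest. Reporting the solution as pH 7.4 in your methods covers every batch.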